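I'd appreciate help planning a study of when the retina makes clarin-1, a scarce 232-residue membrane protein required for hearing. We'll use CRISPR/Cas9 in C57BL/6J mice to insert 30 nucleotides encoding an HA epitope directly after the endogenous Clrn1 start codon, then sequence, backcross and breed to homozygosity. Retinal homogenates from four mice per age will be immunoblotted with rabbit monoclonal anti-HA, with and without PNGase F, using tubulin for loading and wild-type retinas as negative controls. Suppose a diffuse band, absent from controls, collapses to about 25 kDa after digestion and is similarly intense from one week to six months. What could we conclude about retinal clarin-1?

Your tag is the first thing that could do more than its job, since an N-terminal addition might disturb membrane insertion or trafficking. But it adds only ten residues to the cytoplasmic end of a four-pass protein, where it shouldn't be removed with a signal peptide, and the native promoter remains in charge. To mislead you about timing, it would have to preserve for months a protein that normally disappears. That is unlikely, and the diffuse glycosylated band suggests ordinary passage through the secretory pathway. Since clarin-1 loss causes deafness, normal auditory brainstem responses in homozygotes would be a convenient confirmation of function.

The digestion also does more than remove sugars. Its usual denaturation step involves boiling, which can aggregate hydrophobic membrane proteins, and the warm incubation can allow proteolysis. Detergent extraction and clearing can likewise leave some protein in the pellet. These steps mainly cost signal, though, and you have recovered a band near the expected size. Losses would have to offset a real age trend quite closely to produce a flat series. Gentle denaturation and a mock digest are sufficient, while identically digested wild-type samples cover antibody binding to the enzyme or other retinal proteins.

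Finally, tubulin's share of retinal protein can shift as the retina matures. That could conceal a modest change, which a total-protein stain would reveal, but it cannot create an HA-specific band in adults.

You could conclude that the retina contains N-glycosylated clarin-1 from one week to six months, at broadly similar abundance relative to tubulin. A core of about 25 kDa is reasonable for the tagged protein, as membrane proteins often run slightly fast. The blot measures abundance rather than synthesis, but persistence over months strongly favours continued production in adulthood. It would leave open which cells make the protein and whether vision requires it.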